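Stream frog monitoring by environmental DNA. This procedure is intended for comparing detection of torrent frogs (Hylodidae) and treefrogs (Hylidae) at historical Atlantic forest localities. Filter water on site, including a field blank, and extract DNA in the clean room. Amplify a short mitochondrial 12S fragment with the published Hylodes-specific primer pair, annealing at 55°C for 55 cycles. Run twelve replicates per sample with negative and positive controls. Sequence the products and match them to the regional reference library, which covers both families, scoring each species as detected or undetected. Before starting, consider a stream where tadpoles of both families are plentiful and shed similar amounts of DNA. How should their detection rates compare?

Let's follow both kinds of DNA through the procedure. We start with similar amounts in the water, and filtration and extraction should recover them similarly. Then we reach PCR, where the primers were designed to amplify Hylodes and exclude other frogs. Despite the similar names, Hylodes belongs to Hylodidae, and Hylidae is a separate family. We should expect treefrog templates to mismatch the primers and amplify poorly or not at all.

Could 55 cycles at 55°C rescue them? We might get occasional mispriming, but comparable detection would require the primers to lose their specificity almost entirely. Twelve replicates repeat the same bias, and the reference library can only identify what was amplified. A Hylodes positive control and clean blanks would look perfect throughout.

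So we expect frequent detection of Hylodes and little or no detection of treefrogs, despite their equal abundance. Treefrog negatives would say nothing about local disappearance, and even other hylodid genera may be missed. Before sampling, we should switch to a broad anuran 12S primer pair or add a validated hylid assay, then check sensitivity using diluted and mixed tissue DNA from local species of both families.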